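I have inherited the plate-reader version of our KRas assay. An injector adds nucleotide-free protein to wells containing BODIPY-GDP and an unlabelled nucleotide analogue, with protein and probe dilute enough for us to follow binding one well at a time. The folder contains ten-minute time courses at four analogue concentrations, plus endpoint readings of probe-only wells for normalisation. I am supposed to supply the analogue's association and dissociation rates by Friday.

My off-rate will come from the late rise, so I need to know what else could produce it. The protein could. Empty KRas can behave as though about a quarter of it must slowly become able to bind, and changing the instrument won't remove that. The probe-only endpoints are no help, since by then the stragglers have bound.

My first job is therefore a full ten-minute time course without analogue, keeping the batch, magnesium and injection settings the same. I'll fit it by integrating one-step binding at the actual concentrations, so that ordinary depletion doesn't fool me.

If that fits, two binding reactions will do. If extra signal arrives late, I'll add an unavailable state in slow equilibrium with the available one, guess 75% available, and let that float. All wells then go into one fit with common rates and signal = offset + scale × [probe complex]. I'll measure this probe's off-rate separately.

The extra state would be an inference, so I won't call it unfolding. Should conversion and replacement have similar rates, I'll chase prebound analogue with saturating probe to confirm its off-rate.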